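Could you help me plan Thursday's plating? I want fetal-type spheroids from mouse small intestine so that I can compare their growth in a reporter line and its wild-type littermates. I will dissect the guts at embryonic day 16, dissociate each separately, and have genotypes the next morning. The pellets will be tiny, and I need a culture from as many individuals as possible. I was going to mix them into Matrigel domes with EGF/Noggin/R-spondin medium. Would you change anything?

A rushed answer would add an attachment step you do not need. An hour on set gel before covering matters for collagenase/dispase digests of adult mouse intestinal wall, which often fail when embedded directly. Your tissue is fetal, and it forms spheroids readily in ordinary domes.

Go ahead as planned. Resuspend each pellet in cold Matrigel, plate the domes, set them at 37°C, and add your medium. Keep R-spondin in every feed, because true fetal spheroids require it. Seed comparable amounts from each embryo and compare growth at the same culture age.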